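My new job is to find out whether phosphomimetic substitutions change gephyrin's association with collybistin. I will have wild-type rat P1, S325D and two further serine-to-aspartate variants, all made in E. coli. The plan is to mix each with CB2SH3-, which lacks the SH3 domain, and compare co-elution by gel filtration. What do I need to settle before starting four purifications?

I first need a wild-type reference that assembles. If I keep only clean trimers and use plain buffer, even wild type will show no complex, and a real defect will be invisible. The higher oligomers do assemble, so I must not discard them as aggregate.

For each construct, I will save the roughly 1.2 MDa pool, if present, apart from the 315 kDa trimers. Each gets tested with and without 1.5 nmol of Folch fraction I in dodecyl maltoside micelles. Those lipids let wild-type trimers assemble, and give the best yield with higher oligomers.

Reactions will hold 1.5 nmol of each protein in 90 µL. After 30 minutes on ice, they go over Superose 6 at 4°C, with 0.01% detergent for lipid runs. I also need void-fraction gels and matched single-protein runs, since Folch moves collybistin.

S325D fails in both pools even with Folch, but I can't predict the other two. I will compare like pools only, and call a variant defective only under conditions where wild type clearly assembles.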